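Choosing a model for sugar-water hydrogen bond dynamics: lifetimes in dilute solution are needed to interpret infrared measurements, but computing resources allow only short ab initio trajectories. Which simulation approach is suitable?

I would use classical dynamics with a polarizable force field such as AMOEBA, and spend the ab initio budget on validation. Sugar-water hydrogen bonds typically last a few picoseconds, with slower tails, so a short ab initio run on one sugar captures too few exchanges at each hydroxyl.

1. Check the hydroxyl oxygen quadrupoles. AMOEBA workflows often scale them to 0.6 or 0.7, a small-alcohol correction that weakens sugar-water hydrogen bonds and shortens their lifetimes. For glucose up to about 0.5 mol/kg, use the full gas-phase values, though lifetimes may then run long for the α anomer. For other sugars the choice is uncertain, so test both 0.7 and 1.0 against independent data such as diffusion coefficients.

2. Solvate one sugar in a 30 to 35 Å box and equilibrate for about 1 ns at the experimental temperature and pressure. Treat both anomers if it is a reducing sugar.

3. Draw 10 to 20 starting points from a run of at least 20 ns to cover the hydroxymethyl rotamers. Run each for 100 to 200 ps at constant energy, since strong thermostatting distorts kinetics. Use a 0.5 fs step, converge induced dipoles to 0.000001 D, and save every 10 fs.

4. Calculate continuous and intermittent hydrogen bond correlation functions, starting with an oxygen separation below 3.5 Å and an angle at the donor below 30 degrees. Vary these cutoffs, because continuous lifetimes are particularly sensitive to them.

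5. Check hydrogen bond geometries and fast fluctuations against short dispersion-corrected DFT trajectories, for example with revPBE-D3.

6. Analyze pure water identically, as slowdowns relative to bulk are usually more reliable than absolute times.

Infrared decay times are not themselves hydrogen bond lifetimes, so also calculate what your experiment measures. Pump-probe anisotropy corresponds to second-rank O-H reorientation, while 2D IR spectral diffusion corresponds to the frequency correlation function. An electrostatic frequency map provides the latter, but needs checking for your force field and for sugar hydroxyls.

If you lack validated AMOEBA parameters or mainly want trends across many sugars, GLYCAM06 or CHARMM36 is much cheaper. Their usual TIP3P water moves far too quickly, so consider TIP4P/2005 after testing the combination. A machine-learned potential trained on DFT is better when you need spectra directly or nuclear quantum effects, provided you can afford the training data.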